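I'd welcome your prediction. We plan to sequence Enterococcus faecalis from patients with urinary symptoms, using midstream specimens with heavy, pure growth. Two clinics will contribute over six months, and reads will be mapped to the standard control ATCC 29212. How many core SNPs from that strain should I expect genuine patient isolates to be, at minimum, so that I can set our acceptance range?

Contamination during collection is the familiar objection, but heavy, pure growth from symptomatic patients makes it unlikely.

Your range presumes a genetic gap between a globally shared culture and everything living outside. Such a gap need not exist. Salmonella ATCC 14028 has descendants in real infections that match stocks exactly, perhaps because escapes are frequent and too brief for much change.

I can only suspect this for your enterococcus. Most isolates will probably be distant, but the minimum could be zero, and a cutoff would then discard true infections.

Set no minimum, because closeness by itself shows neither contamination nor laboratory exposure. For any near match, check which controls the handling laboratories used and when, and take an exposure history. Look beyond the core for engineered markers or newly acquired plasmids and prophages, whose absence is inconclusive. See whether independent laboratories without this control have recovered it, which would support circulation. Have fresh urine cultured separately, and keep the patient as a provisional case unless independent evidence indicates contamination.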